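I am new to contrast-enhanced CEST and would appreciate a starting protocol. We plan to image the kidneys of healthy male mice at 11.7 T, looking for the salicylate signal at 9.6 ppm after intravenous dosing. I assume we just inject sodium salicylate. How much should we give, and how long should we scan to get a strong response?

Your biggest improvement is to replace sodium salicylate with aspirin DL-lysine. You might expect a weaker, later response, since aspirin only becomes detectable once it turns into salicylate. In your setting, at the dose below, you actually get a faster rise and approximately three times the contrast.

Place a tail vein catheter and acquire an unsaturated reference plus baseline images at +9.6 and −9.6 ppm. Use 3 seconds of saturation at 6 µT. Give 100 µL of a 300 mM solution, then repeat the two offsets for about 70 minutes. This amounts to some 240 mg/kg of aspirin, a high dose whose safety remains to be established, so watch the animals for toxic effects.

Calculate the asymmetry between offsets, subtract its pre-injection value, and average over about 20 images, bearing in mind that short lags may disappear. If the kidneys rise well above baseline and peak at 30–40 minutes while muscle is unchanged, adopt this as your kidney protocol.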